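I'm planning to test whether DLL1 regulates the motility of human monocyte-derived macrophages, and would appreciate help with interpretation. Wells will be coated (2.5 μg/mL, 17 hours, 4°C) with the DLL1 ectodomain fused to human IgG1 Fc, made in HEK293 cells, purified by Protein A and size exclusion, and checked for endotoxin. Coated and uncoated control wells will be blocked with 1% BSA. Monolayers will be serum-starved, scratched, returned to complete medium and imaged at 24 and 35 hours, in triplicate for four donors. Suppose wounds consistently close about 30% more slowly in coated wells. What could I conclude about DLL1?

My first thought is about what the macrophages will actually touch. The coated wells present DLL1, but also immobilized human IgG1 Fc, which the control wells lack. Macrophages carry abundant Fcγ receptors, and HEK293-derived Fc is glycosylated and, unless deliberately silenced, able to bind them. Arrayed on plastic, it resembles an opsonized surface, promoting adhesion, spreading and frustrated phagocytosis. Could that slow closure by 30%? Quite plausibly, since these responses act directly on the machinery of migration. Size exclusion removes soluble aggregates, but coating clusters the Fc anyway, and BSA does not mask it. Consistency across donors wouldn't help, because all four have these receptors.

I also wonder about endotoxin, which alters macrophage motility, but the preparation has been checked, so a low result makes that unlikely. Scratching could strip some coating from the gap, although cells at the edge would still have to pull away from the coated surface, so that leaves the Fc problem intact.

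I would therefore conclude only that the DLL1-Fc coating slows wound closure. I couldn't attribute the effect to DLL1, because Fc alone could produce it. I'd make the main comparator an equimolar coating of human IgG1 Fc, similarly produced, or preferably use Fc-silent or Fc-free DLL1 with a matched control. If slowing persists against that control, accompanies HES1 or HEY1 induction, and is relieved by Notch blockade, I'd accept that DLL1 restrains closure through Notch. If Fc alone slows closure equally, the experiment gives no evidence for a DLL1 effect.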